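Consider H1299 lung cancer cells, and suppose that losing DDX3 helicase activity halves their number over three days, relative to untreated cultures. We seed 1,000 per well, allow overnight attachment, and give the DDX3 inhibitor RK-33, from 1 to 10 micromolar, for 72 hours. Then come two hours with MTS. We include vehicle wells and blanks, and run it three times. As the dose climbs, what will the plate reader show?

Living cells use reducing equivalents from NADH and NADPH to convert MTS, through an electron-coupling reagent, into a soluble formazan that absorbs at about 490 nm. After we subtract the blanks, absorbance is roughly proportional to the number of metabolically active cells. Starting from 1,000 per well, our vehicle cultures have room for several doublings and should still give a usable signal after two hours with the reagent.

Because the readout is metabolic, we might wonder whether RK-33 could lower it by directly uncoupling mitochondria or blocking respiration. To change our prediction, it would need a substantial second activity within this same dose range, and nothing we have been given points to one. Nor does MTS measure ATP. Glycolysis supplies much of the reducing power, so a modest respiratory change need not produce a matching loss of colour. That possibility would deserve a test if we were trying to prove the drug's mechanism, but it gives us little reason to alter the expected curve.

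We therefore expect absorbance to fall as the dose rises. Wells at the low end should read closest to vehicle, and higher doses should bring the signal towards roughly 50% of vehicle as DDX3 inhibition nears completion. How close we get by 10 micromolar depends on the drug's potency in these cells. We plot blank-corrected absorbance as a percentage of vehicle, with the mean and spread of the three runs.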